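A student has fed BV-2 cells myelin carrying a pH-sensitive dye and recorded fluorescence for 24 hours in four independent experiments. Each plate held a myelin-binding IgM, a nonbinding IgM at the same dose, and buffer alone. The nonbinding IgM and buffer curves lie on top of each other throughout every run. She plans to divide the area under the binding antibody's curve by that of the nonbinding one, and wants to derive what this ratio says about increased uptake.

An isotype well reports basal uptake multiplied by whatever effect the control antibody itself has. Write the background-subtracted vehicle signal as V, the test signal as T = aV and the control signal as C = bV. Then T/C = a/b. When control IgM suppresses uptake, b falls below 1, and even an inactive antibody looks stimulatory.

Here the control and buffer curves coincide, so b is about 1 and T/C reduces to a, the change over vehicle. She can use her planned ratio, with a confidence interval from the four log ratios.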